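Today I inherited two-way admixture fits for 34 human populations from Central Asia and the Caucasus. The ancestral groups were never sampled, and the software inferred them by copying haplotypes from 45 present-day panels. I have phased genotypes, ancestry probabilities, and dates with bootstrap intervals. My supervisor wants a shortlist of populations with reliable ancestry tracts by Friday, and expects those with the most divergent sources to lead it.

Above all, I need to measure how differently the panels relate to each fit's two sources. The model tells sources apart through those panels. If every panel sits about equally far from both, a deep split helps little, so I expect almost no trend between source Fst and accuracy.

First I will build partial source genomes by giving each segment to its most probable ancestry. Fits with almost nothing in the minor source go aside, since their Fst means nothing.

Next I need Fst between the sources and from each source to every panel. Sample sizes will vary along the genome, so I will use Weir–Cockerham with counts for each site, summing numerators and denominators before dividing.

That gives me the panel contrast, with F for Fst, sources a and b, and panels p:

Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Then I will get expected accuracy from haploid probabilities X at G positions:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

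For diploids, X becomes X₁ + X₂ and the denominator gains 2ΣX₁X₂.

The shortlist will show all three statistics. Poor accuracy with low Rst suggests inadequate panels, especially if source Fst is large. Poor accuracy with high Rst suggests an old event or a tiny minor contribution.

There is no accepted cutoff, but the shared panels let me rank the fits. At the bottom, I will see whether one panel is nearest to both sources and redate the event independently, however tight its bootstrap interval.

My supervisor should also hear that Rst tracks expected accuracy only modestly, and that the evidence for this is narrow. Expected accuracy itself assumes a correct model and can run high with poor donors. I will gauge that by simulating mixtures and withholding their true sources from the panels.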